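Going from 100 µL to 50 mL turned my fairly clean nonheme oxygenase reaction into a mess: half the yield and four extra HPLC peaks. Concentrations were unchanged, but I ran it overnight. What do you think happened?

Most likely your product degraded during the overnight incubation, since iron, ascorbate and air generate reactive oxygen species long after the enzyme has stopped. Poor aeration probably contributed, because 50 mL has far less surface for its volume and air-saturated buffer holds only about 0.25 mM oxygen.

The leftover substrate is your quickest clue:

- If it is mostly gone, suspect product breakdown or overoxidation. Stop at your original reaction time and extract immediately. On LC-MS, further gains of 14 or 16 suggest overoxidation, while unchanged mass suggests rearrangement.
- If plenty remains, suspect oxygen limitation. Use 10 mL portions in 100 mL flasks, loosely covered and shaken at about 150 rpm, and avoid foaming.
- If it remains and the mixture turned cloudy, the enzyme or substrate may have precipitated. Add it in portions and try a lower temperature.

To confirm, run 100 µL reactions for the original time and overnight. If the same four peaks appear overnight, time is responsible. If both stay clean, look at aeration and any change in workup.

Next time, add freshly dissolved iron last, sample every 20 to 30 minutes and stop when the product levels off. Catalase at about 0.1 mg/mL often helps. If it still won't scale, pool many small reactions.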